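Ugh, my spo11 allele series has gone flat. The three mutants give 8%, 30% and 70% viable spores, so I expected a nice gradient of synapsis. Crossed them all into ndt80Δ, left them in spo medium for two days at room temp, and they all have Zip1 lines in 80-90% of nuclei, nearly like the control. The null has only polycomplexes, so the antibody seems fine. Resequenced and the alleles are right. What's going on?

Most likely the two-day ndt80Δ arrest has let your mutants catch up. Without Ndt80, cells stay in prophase, where weak Spo11 probably keeps making breaks until there are enough for synapsis. The null can't make any, which fits. Your viabilities came from cells with much less time. Alleles catch up unequally, so arresting them all alike doesn't cancel the bias.

Room temperature could also contribute if you measured viability at 30°C, since spo11 alleles can be temperature dependent in either direction. And scoring any nucleus with Zip1 lines as positive lumps partial synapsis in with complete.

Run a synchronised time course with your original NDT80 strains at the temperature used for viability. For SK1 at 30°C, spread hourly from 3 to 7 hours; for slower BR strains, try 12, 15, 18 and 24. Co-stain for Red1 to pick out prophase nuclei, and compare strains at their peaks, checking that the ranking holds at neighbouring times. Include parallel room temperature flasks of the weakest allele and control, sampled later as prophase is slower. Poor synapsis there points to the arrest, while a difference between temperatures implicates temperature too.

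Score at least 100 Red1-positive nuclei per sample blind as dotty, partial (two or more Zip1 lines) or fully synapsed, and record polycomplexes and total Zip1 length. You can try the length measurement on your existing images today, though it only shows what each allele manages given extra time.

If it's still flat in NDT80 strains, measure breaks directly by Spo11 oligos or Southern blot, as synapsis can saturate below wild-type break levels.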